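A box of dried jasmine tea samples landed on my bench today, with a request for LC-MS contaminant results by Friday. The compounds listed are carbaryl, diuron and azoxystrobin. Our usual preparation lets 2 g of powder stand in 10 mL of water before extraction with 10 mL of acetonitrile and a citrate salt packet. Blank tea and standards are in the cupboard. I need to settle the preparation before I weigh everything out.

Is there any reason to leave out the water? There would be if I were measuring bases such as atropine or scopolamine. At the citrate pH of roughly 5 to 5.5, they carry a positive charge, and wetting spiked tea shrinks their peaks, probably by giving them an aqueous layer to remain in.

My targets, though, are carbaryl, diuron and azoxystrobin. All three are neutral at that pH and partition well into acetonitrile. That loss does not apply, and skipping the soak could leave residues trapped in the dry leaf. I will follow the usual preparation.

Each 2 g portion gets internal standard and 10 mL of water, then stands for 30 minutes. I will add 10 mL of acetonitrile, shake, add the full salt packet, shake again and centrifuge. The upper layer goes through our normal dispersive cleanup and onto the instrument.

Tea can suppress ionization, so I will calibrate in blank tea extract. A blank and a recovery spike will accompany the batch as always. I can start weighing now.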